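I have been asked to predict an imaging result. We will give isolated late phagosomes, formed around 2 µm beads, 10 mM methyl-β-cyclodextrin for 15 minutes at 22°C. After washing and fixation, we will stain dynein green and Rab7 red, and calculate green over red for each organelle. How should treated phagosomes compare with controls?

The comparison channel is itself open to treatment, and if a standard shifts, everything scaled to it shifts too. I recall that a peroxide sensor's supposed zero can rise in redox-altered leaves, probably because the calibrating chemical provokes oxidation, making readings too low. My red channel could instead fall, suggesting motor recruitment.

Which proteins leave has to be learned by measurement. Roughly half the Rab7 and flotillin can depart while dynein stays, so I predict a misleading twofold rise. The motors can also scatter from their clusters, and transport can fail with none lost.

Labs differ here, so I'll check each channel alone, tracing at least 20 circumferences per condition blind. I expect a halved red mean, an unchanged green mean, and less variation along each green trace.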